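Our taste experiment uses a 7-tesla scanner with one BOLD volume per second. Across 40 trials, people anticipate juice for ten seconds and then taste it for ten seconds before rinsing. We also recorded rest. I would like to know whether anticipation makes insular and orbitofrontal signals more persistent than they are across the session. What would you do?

Use tasting and segmented rest as your comparisons. Isolating anticipation means splicing short epochs, which by itself usually raises the persistence exponent from the session's level to near that of segmented rest.

Splice forty ten-volume epochs per phase in sequence, and forty shuffled ones from rest. Centre and cumulatively sum each series, remove windowwise quadratics, and take the log–log slope of root-mean-square residual against window length over matching short scales. Look for phase differences in each region separately.

This behaviour is sparsely documented, so measure the increase with your own timing.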